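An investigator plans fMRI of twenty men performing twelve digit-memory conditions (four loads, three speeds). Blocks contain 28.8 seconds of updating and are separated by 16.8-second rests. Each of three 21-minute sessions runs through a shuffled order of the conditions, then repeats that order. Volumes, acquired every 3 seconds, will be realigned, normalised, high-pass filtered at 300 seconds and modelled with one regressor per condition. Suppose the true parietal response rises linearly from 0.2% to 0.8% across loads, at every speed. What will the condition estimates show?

I picture what a patch of parietal cortex goes through. It works for 28.8 seconds, its blood oxygenation following about five seconds behind, and then has 16.8 seconds to recover. Some undershoot remains when the next block begins, but that is small, largely captured by the haemodynamic model and spread across conditions by shuffling. Sampling every three seconds follows this comfortably.

The patch meets a new block every 45.6 seconds, but the same condition only about every 550 seconds, or a little longer with any extra pauses. That gives me pause, because a 300-second filter removes fluctuations that slow. Could it erase the differences between conditions?

It would if each condition produced a smooth wave with that period. What the tissue actually produces is a brief pulse occupying about 5% of the cycle, with its energy spread over many harmonics, at roughly 274, 182 and 137 seconds and shorter. I estimate that the lost fundamental holds only about a tenth of each regressor's variance, or a fifth if the next harmonic goes too. An order that grouped similar loads would cost the load contrast more, but the rests still provide a nearby baseline for every block. Because standard analysis filters the model along with the data, the loss slightly widens the errors without shrinking the fitted amplitudes.

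I therefore expect the estimates to recover the linear rise, at about 0.2%, 0.4%, 0.6% and 0.8% across loads at each speed, with no systematic speed effect or interaction.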